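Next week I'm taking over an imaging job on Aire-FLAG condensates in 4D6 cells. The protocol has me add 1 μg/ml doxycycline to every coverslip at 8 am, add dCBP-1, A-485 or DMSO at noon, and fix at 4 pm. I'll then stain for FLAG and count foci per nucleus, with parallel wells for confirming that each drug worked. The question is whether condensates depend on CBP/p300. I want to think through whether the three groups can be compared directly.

Foci counts can depend on how much Aire a nucleus holds, so I should ask whether the drugs will alter that. There are schedules on which I'd worry. A full day of either compound nudges up inducible Gal4DBD-CTT, the fusion with Aire's tail, in these cells. Aire-FLAG itself may climb when dCBP-1 comes at the end of a 24-hour induction. For those designs I'd blot both arms and, if they differed, retune doxycycline in the treated one.

Now for my own timings. From 8 am to 4 pm is an 8-hour induction, and the drugs cover its last 4 hours. On that schedule in 4D6 cells, neither dCBP-1 nor A-485 changes Aire levels. Whatever lies behind the rise with longer treatment, my three groups will have comparable protein. Cutting doxycycline in the drug wells would only create a shortage of Aire that might itself reduce the foci.

I'll keep 1 μg/ml on every coverslip, image them all with the same settings, and compare the counts directly.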